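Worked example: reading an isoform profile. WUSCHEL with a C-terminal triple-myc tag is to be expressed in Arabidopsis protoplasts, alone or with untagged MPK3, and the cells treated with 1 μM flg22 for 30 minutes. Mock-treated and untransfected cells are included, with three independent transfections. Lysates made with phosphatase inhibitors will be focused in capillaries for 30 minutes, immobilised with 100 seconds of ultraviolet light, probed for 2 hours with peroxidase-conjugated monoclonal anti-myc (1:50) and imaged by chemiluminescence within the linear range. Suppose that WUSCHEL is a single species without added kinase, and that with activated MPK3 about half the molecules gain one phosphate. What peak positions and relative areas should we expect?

The positions follow from charge. Three myc repeats add roughly nine net negative charges, probably placing the approximately 37 kDa fusion at a pI of about 5 to 6. There, a phosphate contributes a little over one negative charge, while the protein's charge changes by roughly 10 to 20 units per pH unit. The shift should thus be around 0.1 pH unit, which a suitable gradient normally resolves after 30 minutes of focusing.

The antibody could distort the profile by favouring one isoform, but turning a 50:50 mixture into 67:33 would require a twofold preference. It binds a repeated tag with no Ser/Thr-Pro motif, so MPK3 phosphorylation elsewhere should leave recognition essentially unchanged. Cross-reacting plant proteins would appear in the untransfected cells.

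Antibody depletion could flatten the differences between peaks. As a rough estimate, a 0.4 microlitre capillary contains 0.1 to 1 femtomole of fusion, of which only a small fraction is immobilised, against several femtomoles or more of antibody. Depletion is therefore unlikely. Incomplete capture or binding should affect both forms alike, and imaging is within the linear range.

WUSCHEL without added kinase should give one peak. With activated MPK3, expect two peaks of approximately equal area, one at the original pI and one roughly 0.05 to 0.15 pH unit more acidic. Each should contain about half of that sample's total WUSCHEL signal, and the acidic peak's share estimates the phosphorylated fraction.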